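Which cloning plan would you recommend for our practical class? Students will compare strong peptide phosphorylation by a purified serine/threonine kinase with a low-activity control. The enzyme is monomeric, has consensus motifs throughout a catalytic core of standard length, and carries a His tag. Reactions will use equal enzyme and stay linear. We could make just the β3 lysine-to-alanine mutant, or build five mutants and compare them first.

You're relying on one substitution to suppress a function, which can mislead when a protein tolerates the change and keeps the baseline high. A divergent DYRK can keep about half its activity without this lysine, yet be strongly dominant negative when less active mutants aren't. For an enzyme like that, you'd need to assay a panel.

The warning signs, however, are unusual motifs or large core inserts, and yours has neither. In conventional kinases, losing this ATP-positioning lysine normally brings activity near background, which gives ample contrast for your class. Make the single mutant and run it beside wild type as planned.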